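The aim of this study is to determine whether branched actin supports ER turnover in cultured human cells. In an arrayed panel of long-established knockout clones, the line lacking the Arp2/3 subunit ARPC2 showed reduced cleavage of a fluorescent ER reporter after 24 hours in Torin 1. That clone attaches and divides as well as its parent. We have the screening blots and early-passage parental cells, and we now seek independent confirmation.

Conventional validation would repeat the 24-hour treatment in new knockouts, trusting the panel clone to predict their survival. However, that clone is healthier than Arp2/3 loss would suggest. Long culture may have selected compensating changes, so we will prepare for sicker new knockouts, in which death could distort cleavage however many dishes we pool.

This expectation comes from yeast and needs checking here. We will verify protein loss, compare growth and spreading in parental, panel and freshly edited cells, and count dead cells early and late in treatment, including those that detach. Good survival will justify retaining the original assay.

If survival is poor, we will inhibit Arp2/3 acutely in parental cells with CK-666, titrated against loss of lamellipodia, alongside vehicle controls. We will also shorten treatment, since prolonged inhibition may itself kill. The primary outcome will be the change in the percentage of LC3 puncta overlapping an ER-phagy receptor from baseline to an early, viable time, provisionally three hours.

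Claims about degradation will require milder pathway mutants that tolerate the full treatment. Claims about selectivity will require intact bulk LC3 flux.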